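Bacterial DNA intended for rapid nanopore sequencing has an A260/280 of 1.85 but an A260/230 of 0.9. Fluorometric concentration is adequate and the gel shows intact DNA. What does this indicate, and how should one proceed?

The DNA is intact and reasonably free of protein, but something in the sample absorbs near 230 nm, since clean DNA gives about 2.0 to 2.2. The likeliest cause is guanidine salt from the extraction buffers, followed by polysaccharide, especially from mucoid strains, or EDTA. These can inhibit the transposase, and the rapid protocol has no cleanup before that step. The elution buffer itself can also lower the ratio, so a low value alone does not justify cleanup.

Check the reading first by blanking against the actual elution buffer. Below about 20 ng/µl the ratio is unreliable, and a dilute sample with a modest 230 nm signal may sequence perfectly well. A viscous or cloudy eluate suggests polysaccharide, while a peak shifted towards 270 nm suggests phenol, if you used it.

Qiagen EZ1 elution buffer lowers the ratio and may inhibit the reaction, possibly through sodium azide. With SQK-RBK004, use at most 2 µl of this eluate, made up to 7.5 µl with water, and skip cleanup if that supplies roughly 125 ng or more. The limit is approximate, so compare a few volumes if unsure or using newer kits.

If you need more DNA or suspect carryover, add an equal volume of AMPure XP or similar beads, mix gently and bind for five to ten minutes. Wash twice with fresh 80% ethanol, remove every drop and dry for about 30 seconds, without letting the pellet crack. Elute in 10 mM Tris, pH 8, for ten minutes at 37°C. Expect to lose 20 to 30%, so use a smaller elution volume, keep some original sample back and repeat the fluorometry. A ratio above about 1.8 is good enough.

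If the ratio barely moves and the sample stays viscous, suspect polysaccharide and use a high salt CTAB cleanup, or extract again from a younger culture with well washed cells. For future column preps, an extra wash and a dry spin usually prevent salt carryover.

If DNA is too scarce to clean, it is reasonable to try it as one barcode in a routine run, as many samples with this ratio still work. Low yield relative to the other barcodes would suggest inhibition, with ligation sequencing as the fallback.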